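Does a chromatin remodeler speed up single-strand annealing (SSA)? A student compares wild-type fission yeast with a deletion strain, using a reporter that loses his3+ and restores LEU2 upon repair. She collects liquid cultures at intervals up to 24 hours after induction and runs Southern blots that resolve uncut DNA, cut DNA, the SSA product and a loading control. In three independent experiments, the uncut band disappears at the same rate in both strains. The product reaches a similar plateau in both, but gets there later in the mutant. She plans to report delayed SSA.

**Question 1. Could the mutant have completed SSA on time without her assay registering it?**

That concern arises when SSA is scored by growth without leucine. A colony can contain rebuilt LEU2 and still fail on the replica, possibly through slow growth or silencing, so His− Leu− colonies need sequencing before they are assigned a pathway. Her measurement, however, is a band of DNA from unselected cultures. A repaired molecule contributes to that band whether or not LEU2 is expressed. She has no growth-defined class to reassign and can read the blots in the usual way.

**Question 2. How should she quantify the delay?**

She should first use exposures within the detector's linear range and subtract local background from each band. Next, she divides each signal by the loading control in its lane. Calling the adjusted product signal P, she calculates progress at time t as [P(t) − P(0)] / [P(24 h) − P(0)], which removes any product present before induction. From the adjusted uncut signal U, she calculates the fraction cut as 1 − U(t)/U(0).

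She then plots both curves for each culture and reads off the time at which product reaches half its final value. Finally, she compares those times between strains, reporting the difference and its uncertainty across the three experiments. She should also show the plateaus before scaling, since scaling to the last sample conceals final yield.

**Question 3. Is her proposed conclusion justified?**

Yes. Slower cutting could have postponed the product, but her cutting curves match, so the lag occurs after the break is made. The similar plateaus indicate that the cultures eventually contain similar proportions of product. She can report that the deletion delays SSA at this reporter. That conclusion concerns timing and makes no claim about increased end joining.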